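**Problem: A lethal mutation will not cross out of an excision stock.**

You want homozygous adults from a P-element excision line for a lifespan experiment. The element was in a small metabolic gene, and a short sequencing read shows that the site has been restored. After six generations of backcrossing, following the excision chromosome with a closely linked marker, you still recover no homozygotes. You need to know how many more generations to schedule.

**Possible cause:** The lethal change may be inside the target gene. Remnant-free excisions can carry indels of several bases 1–2 kb from the site, beyond a short read. Recombination over that distance is so rare that further backcrossing is unlikely to help.

**Action:** Locate the mutation before scheduling more generations.

1. Rebalance over a GFP balancer and prepare DNA from embryos lacking fluorescence.
2. Sequence overlapping products across the complete gene and promoter, reaching at least 2 kb in both directions. Include products of normal size, because gels hide small indels.
3. Compare them with the parental insertion chromosome, the backcross strain and other alleles. Reamplify to verify unique changes, coding or otherwise.
4. Test the line over a spanning deficiency and independent alleles.

**Interpretation:** Survival over the deficiency supports a lethal elsewhere, which recombination may remove. Failure in both tests suggests a new allele, so keep it for transgenic rescue and find another line for lifespan work. If its sequence is unchanged, look farther out. The frequency and reach of these lesions remain unknown.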